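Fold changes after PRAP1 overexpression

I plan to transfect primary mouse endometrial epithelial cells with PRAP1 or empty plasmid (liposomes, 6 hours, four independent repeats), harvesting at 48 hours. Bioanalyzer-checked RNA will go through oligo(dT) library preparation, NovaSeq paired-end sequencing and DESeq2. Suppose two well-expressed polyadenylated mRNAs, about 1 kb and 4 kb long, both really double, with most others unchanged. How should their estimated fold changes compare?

Let's start with what this workflow was built for: intact, polyadenylated RNA from samples in which most genes stay unchanged. We have mouse mRNAs with poly(A) tails, an integrity check and a largely stable background, so our material fits. What could still make the two transcripts behave differently?

First, we have length. At equal molecule numbers, the 4 kb transcript yields roughly four times as many fragments as the 1 kb one. But we compare each gene with itself across conditions. If the short one goes from 1,000 to 2,000 counts and the long one from 4,000 to 8,000, length cancels, as does any consistent capture or amplification bias. Extra counts improve precision, but with both genes well expressed, biological variation dominates and any fold-change shrinkage should be small.

Next, we can ask whether a bias might differ between conditions. Oligo(dT) selection loses the upstream parts of broken RNA, so degradation penalises long transcripts more. To erase our doubling, the long transcript would need to be recovered half as efficiently in the PRAP1 samples specifically. That would take a substantial, systematic difference in integrity, which is unlikely with identical liposome treatment and should show on the Bioanalyzer.

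Finally, abundant plasmid-derived PRAP1 RNA could take up some of our reads. That would lower the share of all other genes together, and DESeq2's median-of-ratios normalisation corrects it because most genes are unchanged. It gives neither length an advantage.

So we expect both estimates to be close to twofold, or a log2 fold change of about 1, given that both really double in the harvested cell population. They will differ a little through ordinary sampling variation, and the longer transcript may have a slightly smaller standard error, but we need no length correction to compare their fold changes.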